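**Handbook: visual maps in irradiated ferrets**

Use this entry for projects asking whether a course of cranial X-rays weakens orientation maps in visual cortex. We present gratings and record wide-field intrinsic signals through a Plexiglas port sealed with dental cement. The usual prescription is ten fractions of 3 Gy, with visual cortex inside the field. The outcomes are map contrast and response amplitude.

The customary sequence is to fit the port, map, treat, and map again, but the X-rays may degrade the port itself. Blur mixes neighboring orientation domains and resembles lost selectivity. An animal's earlier map cannot correct for this, and neither can a sham whose port was never exposed.

1. **Randomize age-matched ferrets to radiation or anesthesia alone.** The unirradiated cohort supplies the reference, since there will be no pretreatment map.
2. **Deliver every fraction before fitting any port.** This matters most, because it leaves the plastic and cement unexposed.
3. **Operate on both cohorts at the same interval, with veterinary approval.** Irradiated skin may heal slowly, and no waiting period has been validated for this design.
4. **Map both cohorts at every time point.** Otherwise, aging of animals or ports could pass for injury.
5. **Photograph vessels under fixed illumination each session.** Softening edges warn of optical decline.
6. **Confirm losses in animals already irradiated with ports by electrophysiology.** Those losses could be neural, optical, or both.

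This precaution rests on sparse evidence from mice. To test it here, follow the clarity of exposed and sham ports in living ferrets.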